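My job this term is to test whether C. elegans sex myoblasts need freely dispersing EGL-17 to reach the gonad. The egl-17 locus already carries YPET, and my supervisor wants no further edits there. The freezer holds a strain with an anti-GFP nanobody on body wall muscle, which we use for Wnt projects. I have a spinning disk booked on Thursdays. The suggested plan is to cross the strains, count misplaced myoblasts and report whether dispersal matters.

Myoblast positions can tell me about dispersal only if ligand was actually removed. The muscle nanobody works for Wnt but does not visibly capture EGL-17::YPET, for unknown reasons, so the suggested cross could give normal worms and a false conclusion. I will use the ligand's receptor as the sink.

1. I need EGL-15(5A), because 5B serves the other FGF, LET-756. I will build Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, which marks muscle membranes with a separate protein.

2. I will insert one copy at a safe harbour with Cas9 and a self-excising cassette. Then I will cross in the tagged ligand and Phlh-8>2x mTurquoise2::PH to outline the myoblasts.

3. Before interpreting any phenotype, I must see ligand on muscles near the source, only in sink animals. I will remove gut autofluorescence by subtracting a channel excited at 445 nm and collected near 642 nm. Capture is established for the mNeonGreen fusion and should not depend on the tag, but I have to confirm it for YPET.

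4. I will score both myoblasts after migration should have ended, staging by the gonad or vulva. Normal cells centre over the uterine cells and P6.p. I expect only about half to be misplaced, mostly too far posterior, because depletion is partial and little ligand can suffice.

5. I will measure ligand within each cell outline in z-projections, ideally with a photon-counting camera. Only correctly positioned cells count in either group, since a stalled cell could be dim simply from being far away. I will compare sink and control at the one-cell and eight-cell stages with Mann–Whitney tests, expecting reductions at both.

6. I will inspect the muscles, because an intact receptor might signal or bind other ligands.

My conclusion will cover larval cells only. Abolishing dispersal would take a membrane tether on the ligand, which means the edit I cannot make.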